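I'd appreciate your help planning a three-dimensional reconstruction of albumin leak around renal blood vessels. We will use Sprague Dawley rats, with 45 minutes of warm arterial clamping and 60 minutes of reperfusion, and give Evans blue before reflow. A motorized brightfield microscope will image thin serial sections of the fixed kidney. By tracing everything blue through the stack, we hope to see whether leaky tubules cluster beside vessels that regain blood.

Alternate unstained sections for blood entry with albumin-immunostained sections for leak. A stack traced from blue alone would contain vessels and almost no tubules, because leaked dye fails to show in thin fixed brightfield sections despite a thoroughly blue organ.

Inject 50 mg/kg Evans blue intravenously in 1 mL of saline about five minutes before unclamping. On the unstained series, trace vessels containing blue red cells, which identify blood arriving after injection.

On the other series, quench peroxidase and use rabbit monoclonal anti-albumin at 1:1000 in 10% goat serum, leaving it overnight at 4 °C. Detect with 1:400 peroxidase secondary for 50 minutes and diaminobenzidine for five, then counterstain with hematoxylin for one. Reserve injured sections for no-primary and diaminobenzidine-only controls to expose hemoglobin's contribution. Trace brown lumens and diffusely brown tubular cells, omitting vessels and small absorption droplets.

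This staining is workable, without a proven edge on matched sections. It cannot establish when albumin arrived or which vessel supplied it. Align the two series and report their relationship as proximity.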